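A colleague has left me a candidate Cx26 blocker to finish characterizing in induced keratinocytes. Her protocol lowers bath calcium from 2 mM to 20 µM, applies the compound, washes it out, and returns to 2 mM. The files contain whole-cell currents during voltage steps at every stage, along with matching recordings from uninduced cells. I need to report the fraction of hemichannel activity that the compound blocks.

Does the 20 µM bath matter here? It would if I were integrating a calcium indicator's fluorescence after restoring calcium. In keratinocytes that area leans heavily on a delayed wave, possibly intracellular amplification, which can vanish after too severe a deprivation.

These files hold membrane currents, however. The channels are measured directly while they are open, and no downstream calcium wave has to occur for me to see them. Low calcium is doing its ordinary job, so I will keep the protocol and analyze it normally.

First I will check that the seal and series resistance stayed stable. At one fixed test voltage, I will measure current before the compound and once its effect has settled, subtracting from each the background estimated with channels closed in 2 mM calcium. Fractional block is then 1 − I(compound)/I(before), using the corrected currents. Recovery on washout will help distinguish inhibition from rundown, and the uninduced recordings will show whether the current depends on Cx26. I will report the mean and spread across cells.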